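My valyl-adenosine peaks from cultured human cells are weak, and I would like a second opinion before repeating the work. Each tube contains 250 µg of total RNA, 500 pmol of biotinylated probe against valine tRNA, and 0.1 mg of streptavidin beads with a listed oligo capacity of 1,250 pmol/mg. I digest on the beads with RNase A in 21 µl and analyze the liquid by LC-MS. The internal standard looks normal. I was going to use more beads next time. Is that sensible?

Yes, add more beads. They become a liability in a small digest when the pellet already has enough capacity for the probe, because further beads can sharply reduce recovery while capturing little extra. Your pellet binds only 0.1 × 1,250 = 125 pmol, a quarter of the probe you supply. Much of your hybridized tRNA is probably being discarded with the unbound liquid.

First, size the pellet to cover the probe with a modest allowance. Multiplying 500 pmol by 1.25 and dividing by 1,250 pmol/mg gives 0.5 mg. Leave RNA and probe unchanged so you can see what this adjustment does.

Next, anneal them for one hour at 50°C in 500 µl of 2× SSC adjusted to pH 4.8. Once the mixture has cooled, collect the hybrids on the beads and rinse with more of that buffer.

Take the beads up in 10 µl of buffer, then mix in 11 µl of RNase A, prepared at 1.5 U/µl in 200 mM sodium acetate. Allow ten minutes at room temperature before adding 2.2 µl of 50% trichloroacetic acid.

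Spin the tubes and withdraw the same volume from each, adding your usual fixed dose of standard. Record how much supernatant remains, because carried-over rinse varies. Your result is the combined 2′ and 3′ peak area relative to the standard, multiplied by the ratio of total supernatant to withdrawn volume. A tube lacking RNase and one with an irrelevant probe should both be blank.

The calculated mass is a starting value rather than a proven optimum. You can confirm it with triplicates at 0.25, 0.5 and 1 mg from a single RNA batch, keeping the least that gives almost full signal. Once the probe is covered, look to additional RNA for any further gain.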